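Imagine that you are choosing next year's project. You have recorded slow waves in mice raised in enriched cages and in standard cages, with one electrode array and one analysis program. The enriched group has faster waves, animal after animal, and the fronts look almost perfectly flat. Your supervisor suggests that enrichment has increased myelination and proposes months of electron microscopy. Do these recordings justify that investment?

First establish that the waves really travel faster. An array averages away bends between its contacts, shrinking the arrival-time gradient. Speed is the inverse of that gradient's magnitude, so crooked waves look both flat and fast. Enriched mice could even have slower but more crooked waves, and the error would repeat in every animal.

So image both groups finely, coarsen the signals stepwise to your array's spacing, and redetect the waves each time. Does enrichment still win toward fine spacing? If the speed curves cross, that ranking cannot justify the microscopy.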